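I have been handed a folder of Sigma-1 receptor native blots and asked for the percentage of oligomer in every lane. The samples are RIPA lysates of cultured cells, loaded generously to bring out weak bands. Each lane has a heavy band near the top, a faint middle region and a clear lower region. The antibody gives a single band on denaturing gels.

Ordinarily I would count everything above the lowest region as oligomer, but that probably counts background. With this much RIPA lysate, the top band can persist in cells lacking the receptor, however clean the denaturing blot looks. I will exclude it and calculate middle/(middle + lower) for each lane. Evidence for this pattern is narrow, so my numbers stay provisional until I check it. On a native gel, both counted regions must vanish in knockout lysate, and an antagonist should shift signal from lower to middle. Lighter loading should weaken the top, though that alone cannot identify it.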